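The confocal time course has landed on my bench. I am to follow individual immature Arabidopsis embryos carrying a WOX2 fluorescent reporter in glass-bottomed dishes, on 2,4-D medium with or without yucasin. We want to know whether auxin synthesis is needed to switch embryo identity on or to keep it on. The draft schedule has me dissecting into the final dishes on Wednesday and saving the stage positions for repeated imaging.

What would a dark cotyledon tell me? I would be tempted to say that identity never switched on. But embryos placed on yucasin straight after dissection can all die, and dead ones would not switch on a reporter either. Bright controls could not settle which had happened. The schedule therefore needs a day without inhibitor, even though that means moving everything.

Wednesday becomes day 0, on solid B5 containing 2% sucrose and 4.5 µM 2,4-D. On Thursday I will transfer both groups to imaging dishes of the same medium, with yucasin or matching 0.1% DMSO, and only then save positions. I will try 50, 100 and 150 µM, looking for a dose that cuts embryo formation but spares the explants. As the lethality is a single laboratory's observation with no known mechanism, I will also start one extra dish on yucasin on Wednesday and compare survival.

Each explant gets regular brightfield pictures and its own record of growth or bleaching. Fluorescence imaging runs on days 5–9. Normally the cotyledons glow faintly on days 6–7 and more strongly one or two days later, so Thursday is still well ahead of the signal.

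If living explants light up and then fade, I can argue for a role in maintenance. I cannot exclude a role in initiation, since inhibition may be incomplete and the tissue had a day to make auxin. A directly plated explant that stays dark, with no proof of life, is inconclusive and needs repeating with preculture.

To connect images with yield, I will shift the explants on day 14 to half-strength MS with 1% sucrose, leaving out 2,4-D, and count embryos seven days later. Then I will test whether L-kynurenine mimics the effect and added IAA reverses it, working out the doses under these conditions.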